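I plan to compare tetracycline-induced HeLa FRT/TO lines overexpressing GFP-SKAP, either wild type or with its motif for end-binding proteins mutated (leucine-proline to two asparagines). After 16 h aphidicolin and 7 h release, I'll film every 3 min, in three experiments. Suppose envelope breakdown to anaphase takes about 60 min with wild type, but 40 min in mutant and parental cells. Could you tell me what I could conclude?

Let's put up the three numbers: parental cells take 40 minutes, mutant cells 40 and wild-type cells 60. Excess SKAP adds about 20 minutes, and that effect disappears when we change two residues.

Could we simply have less mutant protein? It would have to be low enough to abolish the whole delay. In FRT/TO lines, both constructs sit at the same genomic site under the same inducible promoter, so we expect similar expression. Changing two residues in a short, probably disordered docking motif is also unlikely to destabilise the protein. A large dose gap is therefore improbable, and we can confirm that from whole-cell GFP intensity or a blot. We shouldn't use spindle brightness, because the mutation can change localisation.

Next we ask whether synchronisation or sampling could create the gap. Aphidicolin can leave some replication stress, but all the lines receive it, and the mutant also shares the tag and induction. Twenty minutes spans about seven frames, so we can resolve it comfortably.

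We can therefore conclude that SKAP overexpression delays anaphase onset by about 20 minutes, and that the delay requires its intact end-binding protein motif. This supports the idea that excess SKAP perturbs mitosis through its interaction with EB proteins at microtubule plus ends. We haven't shown that endogenous SKAP needs the motif for normal timing, since it remains present in all the lines. Nor have we located the delay, for which we would score chromosome alignment and kinetochore Mad2.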